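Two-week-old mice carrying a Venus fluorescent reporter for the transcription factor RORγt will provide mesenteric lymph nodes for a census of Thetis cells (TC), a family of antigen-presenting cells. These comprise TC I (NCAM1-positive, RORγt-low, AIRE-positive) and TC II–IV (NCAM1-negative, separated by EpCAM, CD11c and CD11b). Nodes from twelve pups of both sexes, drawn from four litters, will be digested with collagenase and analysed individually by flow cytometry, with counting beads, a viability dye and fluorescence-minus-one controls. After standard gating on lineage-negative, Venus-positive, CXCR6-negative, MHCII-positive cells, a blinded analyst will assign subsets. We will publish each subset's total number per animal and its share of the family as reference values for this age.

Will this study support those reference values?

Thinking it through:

Twelve pups from four litters is a reasonable base for a census. Littermates resemble each other, so you have somewhat fewer than twelve independent observations, but that widens the intervals without shifting the means. Collagenase never releases every cell, and beads only count what reaches the tube, but this is an accepted limit of flow counts, and anyone using the same digestion can compare their numbers with yours.

The Venus gate needs more thought. Gating on a reporter works when every member of a family is clearly brighter than background. Venus is made in rough proportion to RORγt expression, and TC I is RORγt-low, so its fluorescence may overlap the autofluorescence of negative cells. The dimmer TC I cells would then be discarded before anyone looked at NCAM1. A fluorescence-minus-one control shows where background ends, but cannot tell you how many real cells lie within it. Blinding cannot help either, because your analyst only sees what passed the gate.

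That loss would affect both of your outputs. Suppose an animal has 1,000 Thetis cells, 400 of them TC I, and the gate misses half of those. You would report 200 TC I cells and a share of 25 percent instead of 40, while every other subset's share would be inflated by a quarter. All twelve pups could agree closely and carry the same error. I think some undercounting is likely, though I cannot tell how much.

As it stands, the study should support the TC II–IV counts, but the TC I count and all the shares are at risk. I would count TC I from the lineage-negative, CXCR6-negative, MHCII-positive cells using NCAM1, without requiring Venus. Since NCAM1 is not unique to these cells, first confirm in a pilot that the Venus-dim and Venus-negative candidates contain AIRE, sorting them before staining because nuclear fixation can quench Venus. Then calculate the shares from a family total that includes the recovered cells.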